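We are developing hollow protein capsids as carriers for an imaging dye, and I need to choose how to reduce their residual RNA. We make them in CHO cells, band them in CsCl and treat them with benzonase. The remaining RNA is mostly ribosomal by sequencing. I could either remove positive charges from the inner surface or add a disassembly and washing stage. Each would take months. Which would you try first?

Hold off on both, because each assumes that the RNA is inside. Ribosomal RNA can persist at that gradient position after digestion even when cells make no capsids. Redesigning the interior would leave that material untouched.

First, take equal numbers of parental and producing CHO cells through your entire process, ideally three times. Recover the parental fraction at exactly the capsid band's height, whether or not you see anything.

Next, record RNA yields and run rRNA RT-qPCR on equal volumes. Amounts matter for your decision, and sequencing alone gives proportions. Sequence both fractions as well, flagging transcripts with at least eightfold higher counts per million in the capsid fraction and adjusted p below 0.01.

If the parental fraction holds comparable RNA, work on separation first, perhaps with an additional chromatography step. If the capsid fraction holds clearly more, reband it to check for carryover of RNA-filled particles. Then digest both fractions with and without shell-opening treatment. An excess over the parental fraction that becomes digestible only after opening would justify trying your proposed changes.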